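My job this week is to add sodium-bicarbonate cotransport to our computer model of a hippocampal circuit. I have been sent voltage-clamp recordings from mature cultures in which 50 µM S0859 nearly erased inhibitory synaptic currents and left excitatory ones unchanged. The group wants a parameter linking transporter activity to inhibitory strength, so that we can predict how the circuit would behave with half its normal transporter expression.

I can't fit that parameter from these traces. S0859 can itself shut down postsynaptic GABA-A responses within minutes, so I might be modelling a receptor antagonist and calling it transporter loss. That this block bypasses the transporter is still only presumed. I'll request isoguvacine current-voltage curves in tetrodotoxin, with chloride and pH controlled, before and during the drug. A slope that flattens beyond vehicle rundown would indicate receptor inhibition. The parameter should come from knockdown recordings instead, and I'll leave it unset until those show what losing the transporter actually does.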